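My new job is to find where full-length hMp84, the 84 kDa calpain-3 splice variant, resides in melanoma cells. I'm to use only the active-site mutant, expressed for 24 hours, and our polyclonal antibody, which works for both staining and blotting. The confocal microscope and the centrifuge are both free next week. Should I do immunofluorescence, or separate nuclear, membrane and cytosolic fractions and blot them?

Most people would worry that dying, detaching cells will distort the distribution, but I'm using only the mutant, which has little effect on them. What bothers me more is that staining can't tell a whole molecule from a piece of one, so I'd be trusting the mutation to keep everything whole. A protease with no working active site still has all the places where it can be cut. Whether it survives depends on what else is in the cell, and pieces needn't travel with their parent.

In melanoma cells, other proteases probably cleave this variant. My antibody would light up their products too, and I could assign full-length hMp84 to a compartment that holds only a fragment.

I'll fractionate and blot. The mutation prevents self-cleavage only, and the largely intact mutant of muscle calpain-3 is the wrong model here. Although essentially only wild-type hMp84 harms these cells, both forms give substantial 84 kDa protein and similar fragments, with a major one around 60 kDa. The evidence is thin, but enough that I can't assume a single species.

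I'll load equal cell equivalents of each fraction, with compartment markers and an empty vector control, and score the 84 kDa band separately from the smaller ones. I'll also lyse a parallel dish directly in denaturing buffer, which should reveal whether fractionation adds any breakdown. Only the 84 kDa signal will go into my map of the full-length protein.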